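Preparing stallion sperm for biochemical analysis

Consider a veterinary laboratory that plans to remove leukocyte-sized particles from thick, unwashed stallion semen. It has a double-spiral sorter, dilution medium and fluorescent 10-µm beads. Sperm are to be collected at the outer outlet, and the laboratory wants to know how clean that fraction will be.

Normal sperm recovery can accompany poor particle removal. With highly viscous human semen in a double spiral, most 10-µm beads initially exit with the sperm, even after 50-fold dilution. Rerunning the outer fraction and discarding the inner restores separation after one or two passes, and four remove nearly all beads.

Stallion semen may differ. Run beads once in the thickest semen at working dilution and once in plain medium, at equal flow. If semen sends far more beads to the sperm outlet, try four passes and judge them by both bead carryover and sperm yield.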